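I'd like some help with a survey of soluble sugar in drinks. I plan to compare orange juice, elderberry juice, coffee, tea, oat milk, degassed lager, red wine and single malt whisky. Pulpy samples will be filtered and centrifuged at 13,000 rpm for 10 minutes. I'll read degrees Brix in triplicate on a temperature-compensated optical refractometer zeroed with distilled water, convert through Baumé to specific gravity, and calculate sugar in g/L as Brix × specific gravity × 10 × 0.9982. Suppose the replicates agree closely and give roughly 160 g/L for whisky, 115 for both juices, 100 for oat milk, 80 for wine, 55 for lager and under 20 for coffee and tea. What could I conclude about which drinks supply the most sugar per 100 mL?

Let's follow what reaches the prism. Filtering and spinning remove pulp, but we keep the sugars, acids, dextrins, glycerol and ethanol. All of these raise the refractive index, and the instrument reports them as sucrose. Converting through Baumé adds no information, because we derive the density from that same reading. Close replicates would simply repeat any bias.

Could ethanol contribute enough to change our ranking? At 40% by volume, it reads roughly 15 °Brix by itself, essentially the whole whisky result. If we follow the barley sugar, yeast turns it into ethanol, and any remainder stays in the still. Dry wine has likewise lost nearly all its sugar, leaving ethanol, glycerol and acids to supply our signal. In lager, we mostly read ethanol and dextrins.

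We should also follow the oat starch. Processing converts only some into sugars, while soluble dextrins survive our spin and get counted. Actual sugar is often roughly 3 to 5 g per 100 mL, against our apparent 10. In juices, sugar does dominate, although acids and other solutes inflate the reading somewhat.

So we can't rank sugar from these numbers. The juices probably supply the most, roughly 7 to 10 g per 100 mL, with no way to separate the two here, followed by oat milk. Whisky, dry red wine, ordinary lager and unsweetened coffee and tea should all be below about 1 g, with whisky near zero. To establish the ranking, we need HPLC or enzymatic assays covering glucose, fructose, sucrose and maltose.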